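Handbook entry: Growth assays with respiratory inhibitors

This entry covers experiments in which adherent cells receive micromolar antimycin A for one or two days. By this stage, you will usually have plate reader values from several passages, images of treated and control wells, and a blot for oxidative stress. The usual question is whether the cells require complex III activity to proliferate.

A rushed conclusion can blame complex III for an arrest peculiar to one bottle. Antimycin is a fermented mixture, and neither excess dose, tight replicates nor peroxiredoxin hyperoxidation excludes that possibility.

1. Run about three recorded lots, from two or more suppliers, with vehicle in every experiment. This matters most, because repeats from one bottle share its quirks.
2. Titrate each lot and follow oxygen consumption, because continued growth is informative only while respiration remains blocked.
3. Fix the serum batch, then confirm in a second, because serum can alter sensitivity.
4. Calculate doublings as log2(final nuclei/initial nuclei), and add EdU and Annexin V/7-AAD, because MTT cannot separate arrest from death.
5. Blot ATF4, CHOP and HO-1 across lots together, because unusually strong induction is a warning, although no cutoff is validated.
6. Report each lot against vehicle, because averages conceal disagreement. Assign arrest to complex III only when lots agree, preferably with myxothiazol confirmation.

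Nobody knows how often lots disagree, so make this comparison in each cell line you use.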